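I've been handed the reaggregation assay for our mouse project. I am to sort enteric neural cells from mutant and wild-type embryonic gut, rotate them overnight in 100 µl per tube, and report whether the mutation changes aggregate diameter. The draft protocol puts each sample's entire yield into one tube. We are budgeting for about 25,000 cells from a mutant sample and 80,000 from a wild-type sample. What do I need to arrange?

Those yields would tie genotype to starting density, at 0.25 versus 0.8 million cells/ml. Quail enteric neural cells rotated for 18 hours make similarly sized aggregates at 0.17–0.5 million, but many more, smaller ones at 0.67–1.0 million. That isn't established for mouse, but if it carries over, undersized wild-type aggregates could hide a mutant defect.

I'll count each sample and bring both genotypes to 0.3 million cells/ml, pooling within genotype as needed. Sorting gates, volume, speed and duration must match too.

Before allowing fuller tubes, I would split one wild-type pool into triplicates at 0.3 and 0.8 million. At our endpoint I'd add a live/dead stain, image each entire sample, count and size compact aggregates, and tally loose clusters and free cells separately. Matching size, viability and unincorporated fraction would make either density acceptable. Otherwise I'd stay dilute. This would tell me whether density matters in mouse, without telling me why.

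For the genotype comparison, I'm changing the protocol to 30,000 cells per tube.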